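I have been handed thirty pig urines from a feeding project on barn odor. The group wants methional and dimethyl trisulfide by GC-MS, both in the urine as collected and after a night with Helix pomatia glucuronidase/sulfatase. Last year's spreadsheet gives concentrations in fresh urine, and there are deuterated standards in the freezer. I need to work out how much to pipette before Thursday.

Neither compound has an obvious conjugation site, so I am tempted to reuse last year's levels throughout. But in human urine this enzyme preparation can raise both tenfold or more, which would leave my digests underspiked and beyond calibration. That evidence is thin and may not transfer to pigs. I will first measure several urines both ways and calculate each compound's treated/untreated ratio. Digests then get their own standard mixture, with each spike equal to untreated concentration × urine volume × that ratio. I will aim for analyte-to-standard ratios near 1:1 and calibrate from 1:5 to 5:1.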